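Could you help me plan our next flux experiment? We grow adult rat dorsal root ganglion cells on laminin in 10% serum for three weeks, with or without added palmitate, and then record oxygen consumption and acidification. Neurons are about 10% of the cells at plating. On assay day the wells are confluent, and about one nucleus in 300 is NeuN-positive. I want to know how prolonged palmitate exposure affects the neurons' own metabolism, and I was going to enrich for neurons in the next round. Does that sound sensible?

Yes, go ahead and enrich. Purification can be wasted effort when these cultures are assayed the day after dissociation. At that stage neurons are about a tenth of the cells and can dominate both readouts, probably through sheer size. Your assay takes place when they are one cell in 300. Each neuron then has roughly thirty times as many other cells around it, and you have no grounds for calling the signal neuronal.

Here is how I would proceed.

1. Remove myelin and debris with a spin through 15% bovine serum albumin.
2. Preplate the suspension on uncoated plastic, let the non-neuronal cells attach, and gently collect the unattached neurons. Compare cell body sizes before and after, since handling can lose the largest ones.
3. Seed onto laminin and suppress regrowth with an antimitotic such as cytosine arabinoside. Pilot a schedule that the neurons tolerate, because even a few dividing cells can repopulate a well in three weeks.
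4. Try several seeding densities. Removing the other cells will lower the rates, and both must remain clearly above background.
5. Split each rat's preparation between palmitate and a matched carrier control on the same plate. Give both the same antimitotic schedule and the same assay injections.
6. Fix the wells after the run and count NeuN-positive and total nuclei in the measured area. Check that enrichment lasted and that purity and neuronal survival are similar in both conditions.
7. Subtract background, normalize to cell number, and average replicate wells. Analyze paired differences with the rat as the unit.

Describe the recordings you already have as measurements of a predominantly non-neuronal mixed culture. If substantial overgrowth returns despite enrichment, report the new recordings as mixed-culture results too, and improve the purification before drawing conclusions about neurons.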